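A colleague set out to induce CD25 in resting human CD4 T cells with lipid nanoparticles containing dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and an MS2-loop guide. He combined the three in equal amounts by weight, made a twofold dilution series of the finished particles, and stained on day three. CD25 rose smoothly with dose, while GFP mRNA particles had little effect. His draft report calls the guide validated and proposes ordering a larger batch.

Hold the order until the MS2-p65-HSF1 (MPH) mRNA has been titrated independently, with a scrambled MS2-loop guide at every point. Although MPH has no DNA-binding domain, too much of it can activate a promoter without targeting. That background can also rise smoothly with dose, and GFP particles would miss it. His dilutions all retained the same ratio, with roughly a hundredfold more MPH than advisable as a start.

The repeat should centre on 0.8 : 0.00625 : 1 by mass for dCas9-VP64, MPH and guide. With each RNA in its own particles, he should keep dCas9-VP64 at 80 ng and guide at 100 ng per 100,000 cells, stepping MPH from 100 ng down to 0.1 ng and then omitting it. He wants the least MPH that nearly maximises targeting minus scrambled percent positive, with scrambled close to untreated. The starting ratio is not widely tested, so the full range matters.

He can then co-encapsulate and redo his dose series with matched scrambled particles. Resting cells respond slowly, making a day-six stain worthwhile, and even a working guide may activate only a minority. For now, the report should say "inconclusive".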